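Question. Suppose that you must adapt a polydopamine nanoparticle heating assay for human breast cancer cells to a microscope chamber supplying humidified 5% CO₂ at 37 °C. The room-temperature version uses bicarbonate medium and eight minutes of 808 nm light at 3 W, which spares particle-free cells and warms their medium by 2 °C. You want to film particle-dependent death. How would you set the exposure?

Model answer. Drifting pH often spoils long recordings, but the chamber's CO₂ supply keeps this medium buffered. What the adaptation does change is the temperature from which heating begins. Survival after a cool start shows only that the heating fitted within a wide margin. It cannot show that the same heating fits within a narrow one, and a thermometer in the liquid may miss the hottest place.

Adding 2 °C to the chamber temperature gives an apparently harmless 39 °C, yet cells under the beam may go well beyond it. The films could then show direct laser injury, and exaggerate what polydopamine does.

In mouse glioma and melanoma cultures, going from room temperature to 37 °C can cut tolerated power roughly three- to fivefold with similarly slight bulk warming, probably for these reasons. For breast cells in another apparatus this is a suspicion, but I would distrust the calculated thermal dose and treat 3 W as damaging until tested.

I would begin at a tenth of it, giving particle-free cells 0, 0.3, 0.6, 0.9, 1.2 and 1.5 W for eight minutes in the chamber, with the final dish and volume. At 24 hours I would measure metabolism, stain for death and count cells, since losses need not leave visible corpses. Filming would use a power below the first decline that preserves at least 90% viability across three experiments.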